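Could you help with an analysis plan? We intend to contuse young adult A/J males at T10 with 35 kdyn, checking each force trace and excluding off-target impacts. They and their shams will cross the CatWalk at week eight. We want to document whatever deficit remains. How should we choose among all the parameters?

Inconsistent impacts would be most people's worry with so mild an injury, but your force traces deal with that. What remains unchecked is how the stock performs before you do anything. Established lines acquire oddities that get read as experimental outcomes. Some yeast library strains have apparently doubled their chromosomes, so their crosses give dead spores that mimic a lethal combination of mutations.

The oddity in A/J is gait. Even uninjured, they have abnormal print positions and only about 50% step regularity. Against published norms you would blame that on the lesion. Against shams you could miss the lesion altogether, probably because those scores start so poor.

So select for the strain. Name girdle support, the percentage of time on only the front or only the rear paws, as primary, with four-paw support next. Average at least three unbroken crossings and use two-sided tests against your shams. Confirm the choice in a pilot, and check that slower walking doesn't explain the difference.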